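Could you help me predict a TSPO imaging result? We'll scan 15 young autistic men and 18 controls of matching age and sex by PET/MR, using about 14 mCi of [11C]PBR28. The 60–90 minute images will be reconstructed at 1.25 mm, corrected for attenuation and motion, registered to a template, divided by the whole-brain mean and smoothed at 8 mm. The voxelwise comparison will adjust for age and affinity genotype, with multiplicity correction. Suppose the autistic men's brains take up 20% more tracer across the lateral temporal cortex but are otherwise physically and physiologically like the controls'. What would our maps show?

Because you divide by the whole-brain mean, the temporal increase also enters your denominator. Lateral temporal cortex contributes roughly a tenth of brain signal, so a 20% rise lifts that mean by about 2%. The regional ratio becomes 1.20/1.02, or about 18% higher, while unchanged tissue reads about 2% lower. The affected region would have to cover much of the brain for normalization to erase the effect.

Partial volume effects could create a difference if one group had thinner cortex or smaller structures, but you have stipulated similar anatomy. Scanner blur and 8 mm smoothing will simply mix in unaffected tissue, softening the edges and reducing the contrast of a region that extends over several centimetres.

Your maps should therefore show higher normalized uptake across lateral temporal cortex in the autistic group, roughly 10–15% after blurring. If residual variation between people is roughly 5–8%, a broad effect of that size will probably survive correction with 15 and 18 participants, although the significant clusters may not fill the region. Elsewhere, expect a faint negative shift of about 2%, mostly below threshold, which comes from the normalization and does not indicate reduced binding.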